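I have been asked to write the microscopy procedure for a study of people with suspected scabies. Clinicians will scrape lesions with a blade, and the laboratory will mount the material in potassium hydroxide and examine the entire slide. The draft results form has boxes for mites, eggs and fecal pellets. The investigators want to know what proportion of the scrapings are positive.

Above all, I must give broken material its own place on the form. Blades cut mites apart and hatching leaves split shells, so a reader can search every field, pass over these as debris and tick nothing. That could cost up to about a third of the positives, or less if those slides also hold pellets or readers already count the pieces.

I will define five separate entries:

1. A mite shows its mouthparts and most of its body in one field.
2. An egg has a complete shell.
3. A mite fragment is a piece with mouthparts, a body piece without them, or a leg alone. A body piece may show just a long bristle or a few spines.
4. An eggshell fragment is a split shell with joined halves, often V-shaped, a boat-shaped half, a narrow sliver or an irregular scrap.
5. Pellets count only in piles, and two experienced readers must agree if nothing else is present.

Readers will train on reference images, then scan each mount at 100×. Because slivers and scraps resemble artefacts, I want them photographed and read by a second person before the slide is discarded.

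Positivity will be the number of slides with any accepted feature divided by the number examined. Beside it I will give the figure for mites, eggs and pellets alone, so that the gap shows what fragments add. I will also recalculate without counting slides that rest only on slivers or scraps as positive.

The evidence for the size of the loss is thin, so I will rely on our own gap and apply no borrowed multiplier. Finally, the report must say that a slide with none of the five does not exclude scabies, since the blade can miss the infestation altogether.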